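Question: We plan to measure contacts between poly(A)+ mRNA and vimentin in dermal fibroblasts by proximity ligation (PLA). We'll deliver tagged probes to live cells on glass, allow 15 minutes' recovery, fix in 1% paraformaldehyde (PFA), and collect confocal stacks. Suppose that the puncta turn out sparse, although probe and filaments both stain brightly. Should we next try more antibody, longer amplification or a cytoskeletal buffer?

Best answer: Look first at the step that you've borrowed from another assay. Your fixation comes from in situ hybridization, where only the RNA needs detecting. A preparation that serves one target can shortchange a readout that needs two targets and a reaction between their labels, even when each is easy to see.

That happens with vimentin. PFA gives less PLA signal than methanol does, perhaps because crosslinks hide epitopes or obstruct the reaction, though the cause is untested. You could therefore mistake poor detection for scarce contacts, and making up the PFA in BRB80 cytoskeletal buffer doesn't close the gap.

Your probes have already hybridized when you fix, so choose the fixative for the protein. Try methanol for 10 minutes, then acetone for 2 minutes, conventionally both at −20 °C, and wash three times in PBS. Expect no detectable loss of probe signal. Run PFA alongside, about 30 cells each, with untagged probes and vimentin-depolymerized cells for both. Repeat it, and decide on specific puncta per probe volume, since immunofluorescence can look identical.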